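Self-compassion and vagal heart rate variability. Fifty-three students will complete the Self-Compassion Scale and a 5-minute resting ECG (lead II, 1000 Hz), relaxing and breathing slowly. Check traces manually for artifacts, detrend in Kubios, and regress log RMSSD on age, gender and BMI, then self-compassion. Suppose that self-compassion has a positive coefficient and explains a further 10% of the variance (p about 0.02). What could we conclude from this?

We could conclude that, in these students, higher self-compassion is associated with higher resting vagally mediated heart rate variability, beyond what age, gender and BMI account for. The association is moderate, corresponding to a partial correlation of roughly 0.33.

RMSSD captures beat-to-beat changes in heart period, which are too fast for sympathetic control and are therefore mainly vagal. Five minutes at 1000 Hz is ample for measuring it, manual checking removes the missed or ectopic beats that would inflate it, and the log transformation deals with its skew.

Might another vagal index have given a different answer? That would require the indices to rank the students quite differently. At rest, RMSSD closely tracks both pNN50 and high-frequency power. The main exception arises when breathing falls below nine breaths per minute, which moves the respiratory oscillation out of the usual 0.15–0.40 Hz band and makes high-frequency power understate vagal activity. RMSSD has no such cutoff, so it is the better choice for people asked to breathe slowly, and choosing it does not weaken the conclusion.

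With 53 participants and p about 0.02, the extra 10% of variance is an imprecise estimate, so report the coefficient with its confidence interval. Because both variables were measured on one occasion, the finding supports a positive association between self-compassion and resting vagal modulation without establishing that either causes the other.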